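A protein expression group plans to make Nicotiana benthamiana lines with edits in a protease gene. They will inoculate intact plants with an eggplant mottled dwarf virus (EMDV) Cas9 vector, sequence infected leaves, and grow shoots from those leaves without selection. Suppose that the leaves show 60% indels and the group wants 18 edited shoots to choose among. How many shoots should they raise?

Start with what each number counts. The leaf frequency, L, is the share of edited gene copies across all the sampled cells. A shoot comes from one or a few cells that manage to regenerate. Dividing 18 by 0.60 to get 30 shoots assumes that the leaf average carries over to those shoots.

With EMDV it doesn't. In both N. benthamiana and tobacco, the edited fraction of regenerants is about L/2. Infection may hinder regeneration, or shoots may come from cells that the virus seldom enters, but the cause is unsettled.

N shoots therefore yield about N × L/2 edited plants. Setting this equal to the target, K, gives N = 2K/L as the minimum, here 2 × 18/0.60 = 60. For complete knockouts, use 3K/L, or 90.

Tobacco would also need grafting, as the rootstock beneath an inoculated N. benthamiana scion, but these plants take the vector well directly. The group should inoculate as planned, raise at least 60 shoots, and adjust the total after genotyping the first 20–30.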